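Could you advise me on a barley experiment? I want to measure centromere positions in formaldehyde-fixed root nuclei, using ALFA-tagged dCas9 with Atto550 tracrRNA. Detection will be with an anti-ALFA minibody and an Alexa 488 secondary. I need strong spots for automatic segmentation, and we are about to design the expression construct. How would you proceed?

Put six tags on each end of dCas9, with GGGGS linkers, and test it against three on each. At fixed Arabidopsis centromeres, this roughly doubles signal relative to tracrRNA, because signal scales almost proportionally from three to twelve tags. Linkers alone don't measurably brighten six N-terminal tags. Twelve per end looks poorer, though that is unquantified and unexplained. Barley may behave differently, so compare equimolar proteins at matched exposures, including a no-guide slide. Adopt six per end if green about doubles without red falling or background rising.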